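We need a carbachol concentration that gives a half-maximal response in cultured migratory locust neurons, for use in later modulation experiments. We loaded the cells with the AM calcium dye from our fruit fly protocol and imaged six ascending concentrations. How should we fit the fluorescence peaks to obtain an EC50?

A fly protocol was used on locust neurons, which rapidly sequester and expel several common AM dyes. Background-subtracted resting fluorescence comprises cytosolic signal C and trapped signal T. A fractional cytosolic change r therefore gives ΔF/F = rC/(C + T). As C falls, later doses are understated more, distorting the EC50 beyond what drift correction can repair.

Before fitting, apply the ionophore calcimycin at 5 µM, early and late in separate dishes. If responses are weak or declining, record again with Cal-520 AM (8 µM, 90 minutes, 30 °C), verified the same way.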